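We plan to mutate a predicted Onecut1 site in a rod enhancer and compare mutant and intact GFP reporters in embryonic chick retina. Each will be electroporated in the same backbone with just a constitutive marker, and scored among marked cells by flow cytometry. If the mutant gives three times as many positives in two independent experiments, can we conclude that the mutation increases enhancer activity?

Differences in delivery are the obvious concern, but you handle those by scoring within marked cells.

A modest reporter increase can mislead when one group receives something that changes the cells themselves, since unrelated readouts may rise too. Onecut1-Engrailed repressor fusions can lift unrelated enhancers about 2- to 4-fold, possibly by increasing differentiation, and those experiments need an unrelated enhancer as a benchmark. That background requires an effector, though, and neither of your groups gets one. They differ only in the reporter's sequence.

So yes, use the ordinary comparison. Test mutant against intact across biological replicates, and report a significant, repeatable threefold rise as increased enhancer activity caused by the mutation.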